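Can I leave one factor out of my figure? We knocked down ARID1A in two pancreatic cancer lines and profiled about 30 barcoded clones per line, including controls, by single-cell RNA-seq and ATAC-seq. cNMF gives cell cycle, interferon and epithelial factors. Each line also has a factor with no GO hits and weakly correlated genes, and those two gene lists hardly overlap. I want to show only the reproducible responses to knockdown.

Test it first, because your filter could remove the commonest response. When cells derepress different subsets of genes, NMF can collect them into one factor although they share no state. Enrichment, coherence and gene overlap can then all fail. Do the following in each line.

1. Factorize controls and knockdowns together, with usage summing to one per cell. Check that the factor rises with knockdown and whether another captures baseline identity.

2. Take each factor's top 20 genes and the top 5% of cells with nonzero usage. Draw up to 100 cells 200 times, recording median cell-cell and gene-gene Pearson correlations. Interferon is your coherent benchmark.

3. Repeat the gene-gene calculation in equally sampled usage bins. A variability axis remains incoherent in the highest bin.

4. For clones with at least 20 cells, measure dispersion as median distance to the clone centroid in 30 principal components. Calculate its Spearman correlation with median usage.

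5. Build the null, which is what makes these numbers interpretable. Using 1,500 variable genes plus the factor's top 50, permute each gene independently across cells and refit at the same rank, 30 times. Score every null factor for cell-cell similarity and correlation with observed dispersion. Use P = (1 + null values at least as extreme)/(1 + null factors), looking for lower similarity and higher dispersion correlation.

6. Correlate every factor's clone-level usage with median ATAC peak entropy across cells, using well-detected regulatory peaks. See whether yours stands out positively.

7. Confirm the associations after depth matching and within knockdowns alone, since shuffling cannot exclude depth artifacts.

Judge replication by these properties, as the genes may differ. If the tests agree, report a "signature-poor axis of transcriptional variability." If the factor tracks quality, call it technical, and otherwise leave it unresolved. Evidence for this pattern is narrow, and it may be absent from either line.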